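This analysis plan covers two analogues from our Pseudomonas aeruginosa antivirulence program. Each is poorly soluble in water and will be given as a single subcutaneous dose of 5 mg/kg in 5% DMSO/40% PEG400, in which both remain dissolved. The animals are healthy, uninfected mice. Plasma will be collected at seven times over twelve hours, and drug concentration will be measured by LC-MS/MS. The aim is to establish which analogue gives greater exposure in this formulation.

The usual choice is to keep the shared solvent and compare areas under the concentration curves, and that is appropriate here. DMSO/PEG400 causes trouble when efficacy is judged by bacterial burden, inflammation or gut leakage. It can inhibit Pseudomonas and ease disease even from a distant injection site, hiding benefit that a vehicle control cannot recover. These mice carry no infection, and the only endpoint is drug concentration, so there is no benefit to hide. We will retain the formulation, calculate areas by the trapezoidal rule, and report their ratio with a confidence interval.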